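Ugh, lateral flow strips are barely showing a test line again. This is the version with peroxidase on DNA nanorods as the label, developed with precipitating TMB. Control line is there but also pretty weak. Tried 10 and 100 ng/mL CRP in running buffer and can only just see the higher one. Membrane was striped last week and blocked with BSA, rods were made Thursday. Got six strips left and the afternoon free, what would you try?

My best bet is weak peroxidase activity or too little label reaching the lines, since the control is faint too. Before using any strips, spot 1 µL of rods, neat and diluted tenfold, on a membrane offcut beside free HRP and add TMB. If everything is pale, use fresh substrate, checking that it contains peroxide. If only the rods are pale, suspect low HRP loading or azide, which inhibits HRP and often comes in with antibody stocks. If your HRP sits inside hollow rods, the design itself may give weak colour with TMB. This varies, and some enclosures raise activity, so compare equimolar rods and free HRP-oligo to judge how much label you need.

If the spots darken quickly, the rods are probably sticking or falling apart during the run. Use two strips at 100 ng/mL, one as usual and one in azide-free buffer with 10 mM MgCl2, 0.1% Tween 20 and 1% BSA. Use Tris or HEPES, as phosphate precipitates magnesium. Chase with 50 µL of buffer, then cover each whole strip with TMB for 10 minutes. Colour at the origin means trapped rods, so check for aggregates on an agarose gel.

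Try three times more rods on strip three, then run 0, 10 and 100 ng/mL in the best condition on the last three. The blank matters because extra label can create a false line.

If active rods flow well but both lines stay faint, use strip four for an ordinary HRP-labelled detection antibody instead. Strong lines implicate the antibody on the rods, while weak ones mean restriping.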